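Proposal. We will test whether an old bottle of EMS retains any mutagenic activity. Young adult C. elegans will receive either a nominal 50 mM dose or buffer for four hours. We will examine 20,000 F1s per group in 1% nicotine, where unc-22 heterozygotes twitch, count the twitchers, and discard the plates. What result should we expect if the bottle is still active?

Review. This design scores first-generation offspring of germ cells exposed late. Damage delivered then probably sometimes becomes a mutation only within the embryo, producing an animal that looks mutant but lacks the change in its germline. In a hunt for dominant strains, that costs most of the candidates from adults, and one treats L2 larvae instead.

Some of your twitchers may well be such mosaics. However, you are asking only whether the chemical causes mutations, and no animal will be bred. An induced mutation confined to muscle answers that question as well as an inherited one does.

An active bottle should give twitchers in a small fraction of the treated group, against few or none in the control. Keep the young adults, score both groups alike, and take a clear excess over buffer as evidence of activity.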